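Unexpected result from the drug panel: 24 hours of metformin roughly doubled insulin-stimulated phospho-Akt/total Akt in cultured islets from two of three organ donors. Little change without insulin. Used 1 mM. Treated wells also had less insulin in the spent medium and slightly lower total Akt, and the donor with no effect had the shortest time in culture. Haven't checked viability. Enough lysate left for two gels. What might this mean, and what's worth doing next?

My best guess is that metformin activated AMPK and reduced mTORC1/S6K feedback on IRS proteins. This feedback can leave cultured human islets insulin resistant even when donors are non-diabetic, so relieving it would boost the insulin response with little effect alone. The resistance isn't seen in every lab, so check that your untreated islets responded weakly. Alternatively, metformin reduced insulin secretion, relieving desensitization by the islets' own insulin. Both would fit the donor with the shortest culture having the least to recover from, although one donor is weak evidence. Either could reflect energy stress, since 1 mM is far above therapeutic plasma levels. Cell loss could also explain the lower insulin and Akt, though a slightly smaller denominator cannot explain a doubling.

First, requantify your existing blots for phospho-Akt against a loading control, and check whether the nonresponder already had a strong insulin response.

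Use one gel for phospho-ACC and phospho-S6, with total ACC and S6 by multiplexing or reprobing. Use the other for insulin receptor beta, IRS-2 and cleaved caspase-3. Include all three donors and stain for total protein. Higher phospho-ACC with lower phospho-S6 would support the feedback route, more receptor would favor resensitization, and caspase cleavage would flag injury.

With the next donor, fix the culture time and compare 0, 30, 100 and 1,000 µM metformin, with live/dead staining and secretion normalized to DNA. To test the feedback route, see whether damping mTOR with MSDC-0160 (10 to 50 µM, 90 minutes with the stimulus) also lowers phospho-S6 and boosts the response. The other informative additions are diazoxide alone, at about 250 µM, and metformin with insulin restored to control-medium levels, both washed before stimulation. If diazoxide mimics the effect and adding insulin back abolishes it, reduced secretion is the likely explanation.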